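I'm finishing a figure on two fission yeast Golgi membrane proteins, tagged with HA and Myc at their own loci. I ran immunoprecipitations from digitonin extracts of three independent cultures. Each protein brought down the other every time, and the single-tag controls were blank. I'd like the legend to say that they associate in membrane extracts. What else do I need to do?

Go ahead with that legend. Reciprocal testing misleads when one direction fails and a real subunit is rejected for it. That situation calls for native co-migration against untagged controls, with less detergent if a band is missing. Your proteins recover each other, so there is no failure to explain and the ordinary reading stands. Show inputs, both eluates and the single-tag controls together. Because recovery varies from lab to lab, state your detergent concentration and check that the controls were imaged at matching exposures.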